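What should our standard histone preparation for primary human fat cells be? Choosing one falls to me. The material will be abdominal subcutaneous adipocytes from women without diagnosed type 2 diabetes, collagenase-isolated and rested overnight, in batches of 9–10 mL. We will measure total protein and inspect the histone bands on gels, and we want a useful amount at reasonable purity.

Histones are nuclear, so purifying nuclei sounds sensible. Yet the sucrose/NP-40 route yields inconsistently, giving only a third to a half of the protein obtained by putting whole cells in acid.

Would skipping it leave too dirty an extract? Staining puts that extract at about two-thirds histone. Shared bands can flatter the estimate, but it suits our purpose, and essentially all H3 and most H2B come through.

So I'll have people drain the washed cells and immediately Dounce them five times in 0.33 M H₂SO₄. They'll spin (250 × g, 10 minutes), discard the oil, and rotate everything else, resuspended, for 2 hours at 4°C. They'll then ultracentrifuge (100,000 × g, 60 minutes, 4°C), adjust the supernatant to 25% trichloroacetic acid, and ice it overnight. Another ultracentrifugation and four ice-cold acetone washes finish the job.

I'll confirm my starting guess of one cell volume of acid with H3 and H2B blots of cells and extract, matched by cell equivalents. Direct extraction will be our standard.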